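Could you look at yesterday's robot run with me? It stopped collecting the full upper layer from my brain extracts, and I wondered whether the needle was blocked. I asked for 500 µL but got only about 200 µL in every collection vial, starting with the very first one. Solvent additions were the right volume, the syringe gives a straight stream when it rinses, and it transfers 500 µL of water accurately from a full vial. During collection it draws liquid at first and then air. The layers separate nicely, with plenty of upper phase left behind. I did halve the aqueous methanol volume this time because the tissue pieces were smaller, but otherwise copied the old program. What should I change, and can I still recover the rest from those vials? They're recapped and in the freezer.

Your needle is most likely stopping too high. Halving the aqueous methanol lowered the liquid surface, so at the old depth the needle draws about 200 µL and then reaches air. The accurate water transfer and straight stream argue against a blockage.

- Make a mock vial with yesterday's volumes and set the tip about 2 mm above the new interface. In a standard 2 mL vial, the missing 300 µL is roughly 4 mm of extra depth.
- Test at a slow draw speed. If 500 µL takes you too near the interface, collect less.
- For future runs, restoring the original volumes is simplest, and it also restores the solvent ratio, which affects polar lipid recovery. For smaller extractions, scale all solvents together and reset the depth.

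Yes, the rest should be recoverable. Let the vials reach room temperature while capped, check for evaporation, then vortex and spin. Collect another 300 µL with the corrected depth or a glass syringe and pool it with the first portion. Do this soon, and replace any pierced caps in the meantime.

Internal standards added before extraction should correct for small volume differences, but run a QC at both solvent ratios before comparing these samples with earlier batches.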